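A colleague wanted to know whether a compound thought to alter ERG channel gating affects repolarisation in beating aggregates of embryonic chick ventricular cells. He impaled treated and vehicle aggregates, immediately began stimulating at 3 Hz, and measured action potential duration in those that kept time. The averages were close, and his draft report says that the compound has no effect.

Record one to two minutes of spontaneous beating first, and compare duration, take-off potential and upstroke velocity at overlapping cycle lengths. A gating change may act through the voltage reached late in diastole, which early stimuli would pre-empt, so his paced result cannot establish inactivity. Next, repeat the pacing near 1 Hz, or at the slowest rate controlling both groups, and report the fraction captured. Keeping only aggregates that follow 3 Hz favours short action potentials. Masking is unproven in chick cells, and comparing both modes will test for it.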